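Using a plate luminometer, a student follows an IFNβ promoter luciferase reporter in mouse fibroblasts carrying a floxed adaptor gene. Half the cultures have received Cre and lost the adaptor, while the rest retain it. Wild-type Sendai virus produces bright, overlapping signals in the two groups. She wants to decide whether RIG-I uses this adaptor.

Question 1. Do the overlapping signals rule the adaptor out?

They do not. Wild-type Sendai can elicit an undiminished interferon response when a partial contributor is gone. Switching to conditional deletion and a light readout leaves that weakness of the stimulus in place. Its prevalence is unknown, as support comes from only one adaptor in mouse fibroblasts.

Question 2. Which change to her next plate matters most?

She should challenge both groups with several triggers. Established Sendai strains deficient in the C or V antagonist belong next to wild type, with dose and timing held constant. Other wells should receive Newcastle disease virus or transfected in vitro-transcribed double-stranded RNA. Reduced responses to several of these, corrected by re-expressing the adaptor, would support involvement.

Question 3. What could the luminometer still miss?

It could miss a defect confined to one branch. She should measure IL-6 and IκBα transcripts for NF-κB, an early time course of non-α4 IFNα transcripts for IRF7, and dimerisation for IRF3, together with secreted interferon. Dispensability in these cells requires normal results across both triggers and branches.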